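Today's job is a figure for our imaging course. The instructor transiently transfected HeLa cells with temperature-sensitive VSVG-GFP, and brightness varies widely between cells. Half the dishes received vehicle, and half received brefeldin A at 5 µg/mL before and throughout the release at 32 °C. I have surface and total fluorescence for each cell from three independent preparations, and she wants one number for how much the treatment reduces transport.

Could one number mislead here? It can when export capacity is only partly reduced, as after SEC23A knockdown, where the remaining paralog probably copes until cargo load is high. But this dose of brefeldin A blocks ER-to-Golgi traffic almost completely in dim and bright cells alike, so pooling is appropriate.

I will divide surface by total fluorescence, both background-corrected, for all healthy cargo-positive cells. For each preparation, I will calculate inhibition as 100 × (1 − treated median / vehicle median). She will get the mean of those three values and their spread.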